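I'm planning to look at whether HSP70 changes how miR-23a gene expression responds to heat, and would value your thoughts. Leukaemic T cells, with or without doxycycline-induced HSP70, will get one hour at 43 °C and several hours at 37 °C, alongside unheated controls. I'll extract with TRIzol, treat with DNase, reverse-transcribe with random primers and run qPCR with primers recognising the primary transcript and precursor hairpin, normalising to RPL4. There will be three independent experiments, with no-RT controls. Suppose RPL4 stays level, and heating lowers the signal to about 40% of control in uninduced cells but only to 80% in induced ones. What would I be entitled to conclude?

Let's follow a miR-23a transcript. It is made, cropped by Drosha, exported and diced, generally within minutes to hours, whereas the mature microRNA can persist in Argonaute for a day or more. During heating, transcription and processing can both change, and after several hours of recovery our primers see the balance between new synthesis and removal.

Could that misrepresent functional miR-23a? The mature pool might barely move while precursors fall by 60%, but that matters only if we claim a change in microRNA activity. We asked about gene expression, for which these short-lived forms are a suitable, responsive readout. DNase and no-RT controls cover genomic DNA.

Our induced cells also experience doxycycline itself. It would have to halve the heat-induced loss or better to explain this result, which is unlikely at ordinary inducing doses. Cells lacking the HSP70 construct would let us confirm that.

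So, if the three experiments agree, we can conclude that heat lowers primary-plus-precursor miR-23a RNA and that inducing HSP70 blunts the fall, from 60% to 20% relative to each group's unheated control. That is twice the retention, or about one qPCR cycle, at this recovery time. Distinguishing transcription from processing or decay, or claiming changes in mature miR-23a, would need separate measurements.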